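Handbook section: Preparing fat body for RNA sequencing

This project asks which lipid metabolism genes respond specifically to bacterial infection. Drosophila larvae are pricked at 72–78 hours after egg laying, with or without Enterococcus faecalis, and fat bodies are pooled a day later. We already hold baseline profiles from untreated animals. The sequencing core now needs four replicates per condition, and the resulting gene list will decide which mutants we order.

1. Dip the infection group in bacteria beforehand, since the coating remains infectious.
2. Prick under mineral oil. In PBS, fat body and gut regularly spill out, compromising your samples.
3. Chill every group in oil on ice for ten minutes before feeding, which probably quiets contractions.
4. Discard larvae with exposed organs. Count losses in a practice batch, because oil's benefit is unquantified.
5. Sequence sterile-wounded and unwounded controls too, because injury alone can shift lipid transcripts much as infection does.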